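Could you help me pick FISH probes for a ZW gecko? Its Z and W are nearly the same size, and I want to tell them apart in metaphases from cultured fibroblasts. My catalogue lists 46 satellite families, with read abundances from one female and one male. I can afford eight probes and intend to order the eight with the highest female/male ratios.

Order only four at first: the top-ratio family and three highly or moderately abundant families with ratios near 1. Consider your most abundant ones, though they may prove dispersed or present on every centromere. Hybridize each to several geckos of each sex, including the sequenced pair, and look for a consistent Z/W difference in signal position or strength.

An unbiased family can distinguish the pair, and the top hit can be an autosomal polymorphism. Each failure is known mainly from a single family in one frog, so your slides must settle what applies to geckos.

Among the remaining biased families, begin with the most abundant in each direction. Retain rare ones with ratios of at least 2 or no male reads, which yield W-exclusive probes in a ZW fish.

Why can the ranking mislead? It totals copies wherever they sit, so position disappears and autosomal differences between two animals look like sex differences.

If an unbiased probe works or the top hit is autosomal, spend much of the remaining budget on abundant families regardless of ratio. If only the biased probe works, order more biased families next.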